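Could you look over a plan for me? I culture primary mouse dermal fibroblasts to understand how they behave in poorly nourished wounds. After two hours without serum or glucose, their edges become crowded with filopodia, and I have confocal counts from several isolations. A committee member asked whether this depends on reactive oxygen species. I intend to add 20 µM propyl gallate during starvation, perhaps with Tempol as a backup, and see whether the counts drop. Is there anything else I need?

Make catalase your main test, and pair it with H₂O₂ addition to fed fibroblasts. Both compounds you chose can mimic superoxide dismutase, turning superoxide, which crosses membranes poorly, into H₂O₂, which enters cells and signals. That is probably why propyl gallate increases filopodia in starved U2OS cells. Your counts could hold steady or climb even if the response depends entirely on ROS.

1. Visualize actin with LifeAct, because extra fascin can itself add filopodia. Leave antioxidant antifades out of the imaging medium.
2. Establish doses. Treat fed fibroblasts for two hours with a range of H₂O₂ concentrations around and below 0.2 mM, looking for one that induces filopodia without toxicity. Confirm that catalase, starting at 60 µg/mL, blocks it.
3. Rinse twice and starve for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA, with and without catalase. Include a glucose add-back dish, since you are also withdrawing serum.
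4. Alongside these, run complete medium with and without your chosen H₂O₂ dose.
5. Give propyl gallate to fed cells, starved cells, and starved cells with catalase, keeping ethanol equal throughout.
6. Record number and length separately. Using mean counts for each isolation, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

You can tell your committee that H₂O₂ mediation is supported if catalase suppresses the response and peroxide reproduces it. Because the enzyme stays outside cells, that also implicates an extracellular pool. A propyl gallate increase that disappears with catalase adds weight, whereas no effect of catalase would leave intracellular ROS untested.

The enhancement rests on limited evidence from one cell line, and its mechanism is inferred. Step 5 will show whether your fibroblasts share it. If they rely on lipid radicals instead, propyl gallate may well inhibit.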